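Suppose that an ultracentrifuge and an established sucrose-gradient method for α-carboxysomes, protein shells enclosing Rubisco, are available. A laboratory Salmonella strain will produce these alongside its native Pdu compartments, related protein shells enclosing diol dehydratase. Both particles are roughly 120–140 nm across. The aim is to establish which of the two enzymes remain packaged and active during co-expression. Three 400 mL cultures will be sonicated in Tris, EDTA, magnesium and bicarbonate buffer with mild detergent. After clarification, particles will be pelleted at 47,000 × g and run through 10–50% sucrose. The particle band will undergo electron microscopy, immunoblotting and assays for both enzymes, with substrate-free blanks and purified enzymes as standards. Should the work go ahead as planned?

Particles of such similar size may share a band, and related shell proteins may mix. That would obscure which shell holds which enzyme, but the question is only whether each remains packaged and active. Free enzymes sediment far more slowly than whole compartments, and microscopy should reveal gross aggregation, so overlap is tolerable.

The band will also carry sucrose and buffer into the assays, unlike the purified standards. Dilution should make this minor, and a normal diol dehydratase assay supplies the potassium and coenzyme B12 it needs.

The larger difference is that the standards never undergo extraction. The method suits carboxysomes, and its magnesium and bicarbonate keep Rubisco carbamylated and active. It offers no equivalent protection to diol dehydratase, which is stabilized by its substrate, 1,2-propanediol, a usual ingredient of Pdu isolation buffers. Substrate coordinates the active-site calcium and helps hold the enzyme together. Without it, hours in EDTA risk metal loss and inactivation. Magnesium will occupy much of the chelator, but EDTA binds calcium about a hundred times more tightly, so protection may be incomplete.

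Pdu shells may also tolerate sonication and this buffer less well than carboxysomes do. Enzyme released from broken shells would largely be discarded with the 47,000 × g supernatant. The band could then contain convincing polyhedra and active Rubisco but little dehydratase protein or activity, while every blank and standard behaved properly. That would suggest that co-expression had disrupted Pdu compartments even if they had been intact in the cells. Immunoblotting distinguishes absent enzyme from inactive enzyme, but cannot show when the damage occurred.

The work should therefore proceed only with two changes, since selective loss is a credible risk, though far from certain. Keep 1,2-propanediol in the lysis and gradient buffers, removing it just before assay so that the blanks remain valid. Also take a Pdu-only culture through the identical procedure, and attribute any dehydratase loss to co-expression only if that preparation yields packaged, active enzyme.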